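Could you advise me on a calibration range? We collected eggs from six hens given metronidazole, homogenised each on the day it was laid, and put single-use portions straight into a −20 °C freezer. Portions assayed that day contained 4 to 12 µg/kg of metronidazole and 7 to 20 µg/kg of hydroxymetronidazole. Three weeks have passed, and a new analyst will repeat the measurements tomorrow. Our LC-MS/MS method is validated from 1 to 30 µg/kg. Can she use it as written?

Yes, she can. The range would need rethinking if the eggs had been refrigerated, because a month at 4 °C can remove over half the metronidazole and about three quarters of the hydroxymetronidazole. Your portions went straight to −20 °C, where both compounds keep for a month, and they have been there only three weeks. Expect concentrations close to the original ones, all comfortably within your range. Have her thaw the portions just before extraction, run the usual matrix-matched curve from 1 to 30 µg/kg, and report the storage time and temperature.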